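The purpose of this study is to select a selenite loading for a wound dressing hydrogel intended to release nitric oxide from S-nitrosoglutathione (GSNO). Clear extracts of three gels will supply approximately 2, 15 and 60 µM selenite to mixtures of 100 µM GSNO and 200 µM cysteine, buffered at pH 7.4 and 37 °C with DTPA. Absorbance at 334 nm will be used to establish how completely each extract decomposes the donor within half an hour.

The primary outcome will be the greatest fractional drop in A = A334 − A500, defined as (A_start − A_min)/A_start, together with its timing. Spectra will be acquired before extract and cysteine are added and every 30 seconds thereafter, with the starting value corrected for dilution.

The 30-minute value will not be converted to percent decomposition. At the two higher loadings, the donor may be exhausted within about five minutes, after which secondary products can restore nearly half the original signal. Subtracting A500 does not eliminate them, so an endpoint could wrongly favor the weakest gel.

Traces that turn upward will be reported as lower bounds. Completion will be judged from disappearance of the 334 nm band, and product formation from rising raw absorbance near 480 nm.

Loadings will be ranked by b in A(t) = c + a·exp(−bt), fitted solely to the falling segment. Controls will omit GSNO or use selenite-free gel, and the GSNO-free trace will be inspected without being subtracted.

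The expected timing is based on buffered solutions and is unverified for gel extracts, so each minimum will be located individually.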